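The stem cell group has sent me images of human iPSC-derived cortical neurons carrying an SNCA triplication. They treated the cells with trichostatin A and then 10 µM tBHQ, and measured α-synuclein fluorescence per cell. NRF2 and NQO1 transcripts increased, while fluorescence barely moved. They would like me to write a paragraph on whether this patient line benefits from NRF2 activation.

I cannot call this line unresponsive yet. In mouse cortical neurons, tBHQ can engage de-repressed Nrf2 without lowering α-synuclein, whereas CDDO-TFEA lowers it. Oxidative stress from tBHQ might mask the benefit. Neither that mechanism nor its relevance to human cells is established, so I need to check directly.

Their leftover RNA comes first. Raised JUN alongside flat α-synuclein would tell me to switch activators.

To pick one, I'll request 8-hour treatments of separate human astrocytes and neurons, starting from the mouse ranges: 1, 10 and 50 µM for tBHQ, and 5, 50 and 250 nM for CDDO-TFEA. Wherever astrocyte SRXN1 induction is equal, I'll compare neuronal JUN, accepting only an active dose that leaves JUN and 24–48-hour survival unchanged. The human window may differ.

They can then retest that dose for 24 hours following 8 hours of 1 µM trichostatin A, with NRF2-knockout and single-drug controls. Activator alone will also show whether these neurons need de-repression. For now, my paragraph will say the question is open.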